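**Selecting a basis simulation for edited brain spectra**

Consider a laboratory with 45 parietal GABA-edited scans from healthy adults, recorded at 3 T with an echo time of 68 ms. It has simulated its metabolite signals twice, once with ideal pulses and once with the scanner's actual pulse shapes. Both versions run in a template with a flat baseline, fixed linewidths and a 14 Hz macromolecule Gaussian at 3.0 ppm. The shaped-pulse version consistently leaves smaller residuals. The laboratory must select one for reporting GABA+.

Begin by establishing what the GABA component is able to cover, because this determines whether residuals are a fair guide. They become misleading when a basis lacks macromolecules and GABA is free to widen. It can then take in both the macromolecular half of the 3.0 ppm peak and an adjacent feature at 3.2 ppm, giving a closer fit but a poorer measure of differences between individuals.

The template used here removes that possibility. Macromolecules have their own term, and the fixed widths prevent either that term or GABA from expanding over 3.2 ppm. The flat baseline cannot bend into the peak. The two candidates differ only in how well they describe the metabolite signals, so an ordinary goodness-of-fit comparison is appropriate.

Calculate the root-mean-square residual over the same spectral range for both fits of every scan. Examine the paired differences, and look through the fits for routine failures such as poor phasing. Since the shaped-pulse version is consistently closer with no additional parameters, adopt it, and report GABA plus the macromolecule component as GABA+.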